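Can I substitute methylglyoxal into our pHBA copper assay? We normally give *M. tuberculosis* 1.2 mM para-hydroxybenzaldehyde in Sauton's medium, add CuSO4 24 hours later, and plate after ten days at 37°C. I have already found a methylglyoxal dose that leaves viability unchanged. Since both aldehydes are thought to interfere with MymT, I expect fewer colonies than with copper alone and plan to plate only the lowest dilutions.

Change the addition time when you change the compound. Put freshly diluted methylglyoxal in with the copper. If you pretreat, expect more survivors than with copper alone, which could leave your low dilutions too crowded to count. Keep the 24-hour lead for pHBA, since it appears to protect when added simultaneously. Both may weaken copper binding by MymT, but that does not make their schedules interchangeable.

Seed the methylglyoxal wells on day −1 as usual, and leave them untreated until day 0. Use a few copper concentrations around 30 µM, with untreated, copper-only and aldehyde-only wells of the same age. Plate everything from undiluted to roughly 10⁻⁶.

Your readout at each concentration is I = log10(combination / aldehyde only) − log10(copper only / untreated). You have sensitization if it stays negative in independent runs, with countable copper-only survivors and no loss from aldehyde alone.

How strongly methylglyoxal pretreatment protects, and how long it takes, have not been established. An extra pretreatment arm would let you check, with protection appearing as a positive I.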